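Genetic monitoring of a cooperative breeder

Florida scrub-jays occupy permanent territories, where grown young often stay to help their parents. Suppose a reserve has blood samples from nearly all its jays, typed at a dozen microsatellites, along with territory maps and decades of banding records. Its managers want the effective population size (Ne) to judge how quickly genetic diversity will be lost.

Thin first-degree relatives only within about one territory's width before estimating Ne from sibships. Wider removal should theoretically raise the estimate, yet in a near-census it may lower it by roughly two-fifths. Evidence is limited to wolves, so try shorter and longer distances too. Favour the one that tracks demographic Ne = (kN − 1)/(k − 1 + V/k) across generations. Here N is the number of territory-holding adults, and k and V are the mean and variance of offspring establishing territories over a bird's completed life.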